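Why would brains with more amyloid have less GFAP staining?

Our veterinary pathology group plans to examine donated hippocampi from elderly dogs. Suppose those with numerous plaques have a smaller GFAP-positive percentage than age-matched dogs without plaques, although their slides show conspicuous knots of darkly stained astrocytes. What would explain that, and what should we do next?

A regional total can shrink while parts of it grow. This can happen with GFAP in plaque-rich mice, though labs' findings differ, and in dogs it is a possibility to test. The reason is unsettled: astrocytes might gain GFAP beside plaques and lose it elsewhere, or controls might stain more strongly through chance or processing.

Stain both groups together and threshold them identically, blind to group. Measure coverage by subregion before and after removing small objects, trying several size cutoffs. If large-cluster coverage is consistently higher, report both measures as evidence of focal astrogliosis.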